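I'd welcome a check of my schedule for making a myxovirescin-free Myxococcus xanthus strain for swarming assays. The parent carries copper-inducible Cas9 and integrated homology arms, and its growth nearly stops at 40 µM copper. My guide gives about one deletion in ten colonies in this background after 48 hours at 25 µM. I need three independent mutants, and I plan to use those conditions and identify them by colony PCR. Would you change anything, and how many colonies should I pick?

One deletion in ten colonies is the number that settles this. It is what a good guide gives under mild induction, so your conditions are already doing their job.

Induction deserves another look when a guide yields nothing. At this cluster, some of those guides give roughly 1–2% deletions after about 4 hours at 200 µM copper, though experience with that rescue is limited. Your guide needs no rescue, and you have no reason to take on the unknown cost in viability.

Here is how I would proceed.

1. Start three cultures without copper, each from a separate colony of the editing strain. Keep them apart throughout, because two mutants from one flask could be siblings.
2. Induce each with 25 µM copper for 48 hours, which keeps you below your strain's growth limit.
3. Disperse any clumps and plate several dilutions without copper to get well-separated colonies.
4. Pick 48 colonies per culture. At your frequency, expect about five deletions in each set. The chance of finding none in a set is 0.9 raised to the power of 48, which is below 1%.
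5. Screen by PCR across the deletion junction, including the uninduced parent and a no-template control. Place the primers so that the integrated arms alone cannot give the deletion product.
6. Purify the positives through single colonies. Check that a PCR inside the cluster gives a band from the parent and none from each candidate, then sequence the junction.
7. Freeze one confirmed mutant from each culture, along with the parent as your swarming control.

If one set happens to contain no positives, pick another 48 from its plates. Keep your guide and go ahead with 25 µM for 48 hours.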